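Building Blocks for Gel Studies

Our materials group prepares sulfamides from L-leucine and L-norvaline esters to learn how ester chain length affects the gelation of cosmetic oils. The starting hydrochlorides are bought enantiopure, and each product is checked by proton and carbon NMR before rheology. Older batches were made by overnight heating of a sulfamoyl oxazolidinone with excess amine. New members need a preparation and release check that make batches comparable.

Prepare these compounds from the sulfamoyl chloride, adding base only in the cold. The older route risks diastereomer mixtures, which may gel differently. That risk is inferred from limited observations on other amino esters, so measure every batch.

1. Heat one hydrochloride (2 M in acetonitrile) with sulfuryl chloride (3.3 equivalents) at 60 °C for 24 hours, using an acid gas trap. Omitting base avoids the suspected α-deprotonation.
2. Evaporate, stir in ether for an hour, filter away insoluble salts and concentrate.
3. Mix with the other hydrochloride (1.1 equivalents) in dichloromethane (0.14 M), cool in ice, then add triethylamine (1.3 equivalents). If conversion halts, increase to 2.1 while cold to neutralize the remaining acid.
4. Limit stirring to 30 minutes at room temperature to keep base exposure short. Wash with 1 M hydrochloric acid and brine, then chromatograph.
5. Inspect crude and purified spectra for doubled carbons and integrate resolved NH signals, since purification can disguise what formed. Confirm resolution by adding the L,D reference, because coincident signals can conceal a mixture.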